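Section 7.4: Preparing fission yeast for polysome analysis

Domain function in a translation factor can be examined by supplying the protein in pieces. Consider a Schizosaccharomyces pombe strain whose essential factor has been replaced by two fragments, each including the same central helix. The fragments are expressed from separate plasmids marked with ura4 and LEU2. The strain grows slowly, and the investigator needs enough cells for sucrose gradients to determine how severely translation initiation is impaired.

Use minimal medium lacking both uracil and leucine from the first plate to the final flask. Rich medium seems safe because both fragments are essential, but their shared coding sequence may allow recombination to restore the whole gene. Cells can then shed one plasmid, grow faster and make the polysome profile look too normal, possibly after a single night. Continuous double selection should suppress these cells. The evidence is slight and comes from budding yeast, so immunoblot each harvest for both fragments beside an intact control, and discard harvests containing full-length protein.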